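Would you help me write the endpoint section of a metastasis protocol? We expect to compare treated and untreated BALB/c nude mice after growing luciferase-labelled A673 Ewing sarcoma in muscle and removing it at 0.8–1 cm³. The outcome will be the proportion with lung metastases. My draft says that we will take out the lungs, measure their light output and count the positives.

Make hematoxylin and eosin sections of every lung your endpoint, whether or not the lung gives off light. In this cell line and host, around half of untreated mice have microscopic lung metastases that sections show and imaging misses. The same cells make larger metastases in athymic nudes, where excised lungs do glow. In your mice, counting by light would list affected animals as clear and could conceal a benefit.

Write in a pilot too, as experience is mixed across laboratories. Confirm that the cells luminesce, image the excised lungs of roughly ten untreated mice, and then fix and section the whole set. Cut deeper if all slides are negative or a bright lung shows no tumor. If dark lungs hold lesions, stain those for luciferase, and relabel the cells before any further imaging if it has been lost.

Calculate group sizes from the pilot's incidence on sections. Detecting a drop from 50% to 25% takes about 58 mice per group, at 80% power and two-sided 5% significance. In the draft, replace your sentence with "All lungs will be fixed, sectioned and scored for tumor."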